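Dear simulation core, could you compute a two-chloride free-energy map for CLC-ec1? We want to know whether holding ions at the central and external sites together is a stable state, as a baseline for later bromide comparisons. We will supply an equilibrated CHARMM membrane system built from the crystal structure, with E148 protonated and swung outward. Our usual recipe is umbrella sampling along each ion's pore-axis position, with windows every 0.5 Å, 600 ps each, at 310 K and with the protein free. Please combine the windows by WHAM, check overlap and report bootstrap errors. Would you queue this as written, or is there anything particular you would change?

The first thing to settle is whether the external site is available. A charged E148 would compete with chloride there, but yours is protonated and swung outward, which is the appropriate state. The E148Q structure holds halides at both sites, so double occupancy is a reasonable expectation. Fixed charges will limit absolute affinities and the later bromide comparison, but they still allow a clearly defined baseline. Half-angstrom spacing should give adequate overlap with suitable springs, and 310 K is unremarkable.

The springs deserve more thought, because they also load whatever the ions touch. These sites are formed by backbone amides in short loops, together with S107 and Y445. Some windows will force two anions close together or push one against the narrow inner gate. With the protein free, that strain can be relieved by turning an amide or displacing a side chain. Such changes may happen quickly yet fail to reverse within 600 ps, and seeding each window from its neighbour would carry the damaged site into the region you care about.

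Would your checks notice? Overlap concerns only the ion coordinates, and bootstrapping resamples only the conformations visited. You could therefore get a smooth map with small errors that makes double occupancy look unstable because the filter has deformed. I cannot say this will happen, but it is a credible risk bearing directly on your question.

Which slow motion could turn a coordinating amide? A side chain need not touch chloride to move its own backbone, so F357, whose amide lines both sites, is a candidate. Geometry takes me only that far. In computational experiments, its χ1 torsion has been found to control the map, though the evidence so far is thin. Double occupancy is stable near the crystallographic −160° and unstable near −70°, and leaving the torsion free in short windows can erase the minimum.

I would therefore queue two maps, with F357 χ1 restrained near −160° throughout one and −70° throughout the other, just firmly enough to stop flips. Each gets its own WHAM analysis. I would also umbrella sample χ1 every 10° at 20 kcal/mol/rad², with the sites empty, singly occupied and doubly occupied, starting from both rotamers to test convergence.

The rotamer that stabilises two ions should in turn be favoured when both are bound. We would give you stability conditional on each rotamer, and later treat bromide identically.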